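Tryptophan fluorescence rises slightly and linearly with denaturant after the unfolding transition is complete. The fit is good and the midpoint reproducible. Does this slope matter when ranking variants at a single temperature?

No, provided your fit includes it. A gentle linear rise is normal, because the fluorescence of exposed tryptophan responds to the changing solvent. Free tryptophan does much the same.

Give each variant its own sloping baselines, since forcing them flat biases the midpoint and m-value. Aim for four or five points beyond the transition. If a very stable variant leaves too few, extend the denaturant range or borrow the normalized slope from variants with the same tryptophans.

Then rank by midpoint, which is more precise than ΔG extrapolated to water. If the m-values agree within error, multiply their mean by the midpoint difference to get ΔΔG. If one clearly differs, compare that variant using its own m-value at a denaturant concentration near the midpoints. Treat differences within your replicate scatter as ties.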